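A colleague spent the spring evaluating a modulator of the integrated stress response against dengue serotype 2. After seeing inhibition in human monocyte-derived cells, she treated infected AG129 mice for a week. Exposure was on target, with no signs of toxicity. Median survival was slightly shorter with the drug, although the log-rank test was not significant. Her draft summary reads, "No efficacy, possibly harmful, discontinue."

I would not sign this yet. "Possibly harmful" should go, since a small, nonsignificant gap between medians does not demonstrate harm.

The larger problem is "discontinue." The drug worked in cells that respond to interferon and failed in animals missing both type I and type II receptors. Its action on a stress pathway does not tell us whether it needs those receptors.

I would ask her for one experiment with bone marrow macrophages from AG129 and normal mice, each given vehicle or a well-tolerated drug concentration. She should quantify RNA and infectious virus, establish that the normal cells support measurable replication, and calculate each strain's log10 drop against its own vehicle control. An interaction test then shows whether the drops differ.

Similar, substantial drops would back her recommendation, while no drop in either would suggest dependence on cell type. A drop restricted to normal cells would make the mouse result inconclusive. That would warrant more testing, including antibody blockade of the receptors to separate interferon from genetic background, but it would not justify advancement.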